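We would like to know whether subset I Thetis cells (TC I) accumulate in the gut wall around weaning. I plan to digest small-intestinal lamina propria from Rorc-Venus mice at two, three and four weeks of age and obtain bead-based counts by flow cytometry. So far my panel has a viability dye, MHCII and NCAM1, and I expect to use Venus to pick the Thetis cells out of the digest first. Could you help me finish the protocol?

The most important change is to identify your cells before you consult Venus. In steady-state mesenteric nodes of two-week-old mice, about 40–50% of TC I are negative for this reporter, even though they are TC I transcriptionally. Most of those also escape RORγt-Cre fate mapping, so I would not start that cross as a rescue. How large the loss is in a non-lymphoid tissue such as gut wall isn't established, and your protocol should measure it.

First, extend the panel with TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88, Ly6C, Siglec-F and CD45.

Second, gate live, single, CD45-positive cells. CD45 is particularly useful for you because NCAM1 is also found on neural and some stromal cells, and the intestine contains both.

Third, discard events positive for any of the eight lineage markers, from TCRβ through Ly6C, and discard those with high Siglec-F.

Fourth, draw the final gate around MHCII-high, NCAM1-positive cells, using NCAM1 to leave conventional dendritic cells outside. These are your candidate TC I. Divide their event count by the fraction of added beads that you acquired, and scale to the whole digest.

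Fifth, take the same file and count that gate again with your Venus requirement applied. The gap between the two numbers is how many candidates your original scheme would have dropped. Dividing the gap by the unrestricted count gives the share lost. Work this out at each age instead of applying the lymph node percentage as a correction.

This matters for a time course because a rise in Venus-positive cells could mean either that there are more cells or that more of them express the reporter. Judge accumulation from the unrestricted count of candidate TC I, and present the positive and negative fractions with it at all three ages.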